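Subtracting a control also subtracts whatever that control does by itself. I've been reading about antiviral coatings, which can look useless beside bare steel because steel alone sharply cuts recovery of some viruses during long wet contact. The comparison is precise, but its zero is in the wrong place, as could happen with any active reference.

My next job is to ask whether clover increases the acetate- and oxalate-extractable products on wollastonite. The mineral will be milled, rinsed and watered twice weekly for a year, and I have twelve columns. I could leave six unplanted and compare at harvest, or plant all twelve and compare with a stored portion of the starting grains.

The stored portion could be my steel, a reference with its own signal. Milling probably leaves easily dissolved surfaces, which would survive in the jar and wear off in the columns. Clover could then appear to do nothing, or to remove products.

Crushed rock, particularly basalt, can give up more to these reagents when fresh than after 20 months of weathering, however carefully sieved and rinsed. I only suspect this of wollastonite, but a drop from stored to unplanted grains would reveal it. I'll keep six unplanted columns, leach them equally and measure clover's relative effect against them. I'll list initial and final extractable pools without calling their difference secondary material.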